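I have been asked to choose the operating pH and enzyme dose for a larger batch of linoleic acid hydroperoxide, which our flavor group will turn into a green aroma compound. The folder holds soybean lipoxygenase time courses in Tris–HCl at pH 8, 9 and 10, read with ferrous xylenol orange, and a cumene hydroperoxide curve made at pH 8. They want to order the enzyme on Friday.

The order depends on true rates, and I have a calibration for only one of three conditions. The reagent's excess acid won't protect me. Tris at pH 10 can give roughly double the color of Tris at pH 8 for the same hydroperoxide. If I borrow the existing slope, I could pick the wrong pH and buy half the enzyme we need. Straight time courses would look just as convincing either way.

So I first need standards and a blank at all three pH values, made from the original buffers at reaction strength. I'll run them beside fresh reactions and no-enzyme controls, fit each linear region, and calculate concentration as (sample absorbance − control absorbance) / that buffer's slope. Then I can rank the initial rates.

The dose also needs absolute amounts, and cumene standards tend to underestimate linoleic hydroperoxide. I'll measure both standards together in each buffer, since I can't assume they shift alike, and multiply cumene equivalents by (cumene slope / product slope). I'll size the order from the corrected rate per milligram.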